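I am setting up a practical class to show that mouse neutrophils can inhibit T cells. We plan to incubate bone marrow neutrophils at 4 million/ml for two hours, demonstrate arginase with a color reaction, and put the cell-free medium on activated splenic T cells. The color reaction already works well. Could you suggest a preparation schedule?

Start conditioning three days ahead, and pilot the harvest time before teaching. With human neutrophils, a small proliferation-promoting factor emerges within minutes, while suppression through arginine loss takes roughly 48 to 72 hours. Your two-hour medium could thus demonstrate stimulation, however strong the color, because that reaction only measures enzyme capacity.

Mouse cells may behave differently, so save medium at 30 minutes and daily through day three. Assay its arginine and compare proliferation with activated cells in unconditioned medium. Give the class a harvest that actually lowers both.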